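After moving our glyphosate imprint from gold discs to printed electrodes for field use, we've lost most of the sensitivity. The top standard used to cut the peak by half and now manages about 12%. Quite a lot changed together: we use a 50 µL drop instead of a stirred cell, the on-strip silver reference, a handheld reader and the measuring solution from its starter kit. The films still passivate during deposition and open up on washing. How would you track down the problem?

I'd suspect the starter kit solution first, since passivation and reopening suggest the film is forming. Check which probe it contains, because binding only shows if the washed film still hinders that probe. A very thin film can block everything after deposition, then barely hinder ferrocenedimethanol or ruthenium hexaammine once washed. Ferricyanide is the better starting point for thin anionic films, though your polymer may differ. A different pH or salt level can also greatly weaken the response to a small, charged target like glyphosate. Run a strip with your original measuring solution and a gold disc in the old setup with the kit solution. If the loss follows the solution, return to your old recipe.

Next comes the unstirred drop, which delivers analyte more slowly and can become depleted. Incubate a strip in your original stirred volume, then read it in a drop. If that restores the response, use a shaken vial in the field or incubate longer under a humid cover.

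The silver reference can shift the peak, so check that your window captures all of it, and keep chloride constant, typically at 0.1 M, in the measuring solution. An external Ag/AgCl reference will settle any doubt. Then test the reader by measuring one strip on both instruments with identical settings.

Use about three strips per condition, plus buffer blanks. If strips still underperform with everything else restored, the printed surface is responsible. Retune the cycle number and washing against non-imprinted controls, or try sputtered gold strips, which are closer to polished discs.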